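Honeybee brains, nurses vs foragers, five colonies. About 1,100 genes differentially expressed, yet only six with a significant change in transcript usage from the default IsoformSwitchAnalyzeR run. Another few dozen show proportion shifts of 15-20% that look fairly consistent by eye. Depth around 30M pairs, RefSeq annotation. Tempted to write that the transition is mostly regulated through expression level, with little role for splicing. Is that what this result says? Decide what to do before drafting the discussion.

No. I can say that I detected few usage changes, but not that splicing plays little role. Usage tests have much less power than gene-level tests, so six versus 1,100 isn't a fair comparison. Before drafting, I'll do the following.

1. Check that colony is in the design matrix. If each colony supplied both groups, omitting the pairing could hide those consistent shifts. I'll plot the differences by colony and rerun, remembering that candidates picked by eye will look better than they are.

2. Check whether the run used DEXSeq or satuRn, whose empirical p-values can miss most changes with five replicates. I'll retest with diffSplice (edgeR 4.6 or later), dividing counts by catchSalmon's overdispersions from 100 Salmon Gibbs samples to discount ambiguous reads. The power gain varies between datasets, so I'll check that extra hits vanish when labels are shuffled within colonies.

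3. Count the genes actually tested. Single-isoform genes are dropped and RefSeq misses some bee isoforms, so I'll compare expression and usage within the same gene set.

4. Filter to isoforms with about 10 reads and 10% usage in at least five samples, keeping FDR 0.05 and the 0.1 dIF cutoff.

5. Run LeafCutter with colony as a covariate to catch unannotated junction changes, or rMATS if I want intron retention too.

If hits remain scarce, simulating 15-20% shifts at my depth and variance will show whether I could have detected them. Any candidate central to the story gets RT-PCR in independent bees.

For now, my wording is: "Nurses and foragers differed widely in gene expression, whereas few changes in annotated transcript usage were detected. Modest, unannotated or cell-type-specific splicing changes may have been missed."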